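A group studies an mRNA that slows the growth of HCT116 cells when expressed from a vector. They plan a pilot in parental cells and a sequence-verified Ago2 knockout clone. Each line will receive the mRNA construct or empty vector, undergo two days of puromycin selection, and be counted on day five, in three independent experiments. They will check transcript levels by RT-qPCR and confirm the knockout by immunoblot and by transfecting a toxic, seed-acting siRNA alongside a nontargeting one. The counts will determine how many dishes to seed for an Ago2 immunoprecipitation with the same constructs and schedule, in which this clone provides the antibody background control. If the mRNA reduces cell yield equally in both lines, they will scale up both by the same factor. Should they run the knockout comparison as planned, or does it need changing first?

Removing Ago2 does not abolish small-RNA silencing in human cells. It removes the main slicing activity, but the other Argonautes can still repress targets through seed pairing. Equal growth inhibition in the two lines would therefore say little about whether the mRNA acts through that pathway. The group, however, proposes to conclude only that both lines need the same increase in dishes, and that follows from the counts whatever the mechanism.

A single clone can also differ from its parent in growth rate, transfection efficiency or puromycin sensitivity for reasons unrelated to Ago2. Such differences would undermine a claim about gene function, but this very clone will supply the immunoprecipitation control, so its peculiarities belong in the estimate. The empty vector shows what each line yields after selection, and RT-qPCR will reveal whether an apparently spared line simply expresses less transcript. Because the constructs and schedule are the same, the pilot measures the losses that the larger experiment will face.

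The toxic siRNA is the one component whose result could be ambiguous. Protection in the knockout would be consistent with loss of Ago2, whereas continued toxicity could reflect the remaining Argonautes and would not show that the knockout had failed. Little depends on this, since the sequence and immunoblot address the matter directly. An antibody background control needs to lack the protein that the antibody recognizes, and it can do that job with seed-mediated silencing intact. Any cross-reaction with other Argonautes is part of the background it is meant to expose.

Additional clones, a rescue line or a multiple Argonaute knockout would cost weeks without improving the estimate of how many dishes to seed. Yield may not scale perfectly with culture size, but three independent experiments should be ample for a planning figure. There is good reason for confidence in the design, and the group should run the comparison as planned, scaling both lines equally if their yields fall equally.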